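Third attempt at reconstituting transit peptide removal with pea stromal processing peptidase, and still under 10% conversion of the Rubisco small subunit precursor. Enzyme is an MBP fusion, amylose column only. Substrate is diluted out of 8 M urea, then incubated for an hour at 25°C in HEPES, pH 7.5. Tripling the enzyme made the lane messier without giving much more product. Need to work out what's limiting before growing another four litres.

My best bet is that little of your peptidase is properly folded, and that the prep carries E. coli proteases. MBP can keep misfolded protein soluble, and amylose also captures truncated fusions. However, a substrate that aggregates out of urea would also explain why extra enzyme barely helps.

You can separate these in a day. Lyse intact pea chloroplasts hypotonically, spin out the membranes, and test the stroma and your fusion against both the urea substrate and freshly translated, labelled precursor. Sample at 10, 30 and 60 minutes. Include each component alone, since the mess may simply be bands from the enzyme prep.

- If only stroma cuts both substrates, the enzyme is limiting. Run your remaining prep over Superdex 200 and assay the fractions, looking for intact fusion, roughly 180 kDa, outside the void. This is a zinc enzyme, so if your amylose buffer contained the usual EDTA, remove it and try 1, 10 and 50 µM zinc, as excess inhibits. Also try cleaving off MBP, and add 1 mM PMSF against serine proteases.

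- If both cut only the translated precursor, the urea substrate is limiting. Spin a mock reaction for 15 minutes at top speed and look for precursor in the pellet. Dilute it rapidly into the complete reaction, aiming for 0.1 to 0.5 µM and under 0.2 M urea, and detect by blot.

- If neither cuts anything, check the precursor's cleavage junction and test the stroma on another precursor, such as ferredoxin.

Your pH and temperature are reasonable, so leave them alone, and hold off on the four litres. If the fusion is mostly aggregated or truncated, compare 50 mL cultures induced overnight at 16°C with about 0.1 mM IPTG, including a construct with a C-terminal His tag to select full-length protein. Scale up on activity rather than yield. If you mainly need processed product, stromal extract is a good fallback.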